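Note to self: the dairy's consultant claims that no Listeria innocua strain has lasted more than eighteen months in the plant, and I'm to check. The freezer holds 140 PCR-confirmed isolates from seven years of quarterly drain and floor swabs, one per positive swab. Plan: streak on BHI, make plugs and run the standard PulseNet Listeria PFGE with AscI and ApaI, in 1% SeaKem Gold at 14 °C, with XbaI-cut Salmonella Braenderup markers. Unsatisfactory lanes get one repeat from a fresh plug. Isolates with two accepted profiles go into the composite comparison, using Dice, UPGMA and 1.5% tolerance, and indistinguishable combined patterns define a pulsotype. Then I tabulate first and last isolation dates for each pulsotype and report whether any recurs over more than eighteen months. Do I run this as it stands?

Your test turns on finding the same strain at distant dates, so I'd look hardest at anything that could hide a match. The protocol was designed for L. monocytogenes, but L. innocua is close enough that lysis and both enzymes should generally work. Keeping one isolate per swab can miss a resident, and a prophage change can split a pulsotype, but those limit what a negative result means without spoiling a positive one. Reintroduction can mimic persistence, which your wording of recurrence already allows for.

The repeat rule bothers me more. A fresh plug cures a handling error, but the DNA in it carries the same chemical modifications as before. Some bacteria, including some Listeria, have sulfur in their DNA backbone, and that DNA is cleaved by reactive species generated in Tris buffer during electrophoresis. It would smear with both enzymes, on both attempts, beside perfect Salmonella markers. Methylation that blocks one enzyme would likewise fail again.

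Such failures belong to the strain, so requiring two accepted profiles could remove every isolate of one lineage. If that lineage were the long-term resident, your table would support the consultant because the counterexample had been discarded. I can't tell whether your freezer holds such a strain, so this doesn't justify sequencing all 140 or changing the first pass, but it is cheap to guard against.

Run it with the repeat and exclusion rules amended. Repeat any smeared lanes with about 50 µM thiourea in the running buffer, which suppresses that cleavage. Keep anything still lacking two profiles in the table with its dates and any usable pattern, and treat the claim as unresolved if those isolates could conceal a span over eighteen months. I'm confident this will give you a fair test, in which a recurring pulsotype counts against the consultant and no recurrence means only that none was detected in these swabs.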